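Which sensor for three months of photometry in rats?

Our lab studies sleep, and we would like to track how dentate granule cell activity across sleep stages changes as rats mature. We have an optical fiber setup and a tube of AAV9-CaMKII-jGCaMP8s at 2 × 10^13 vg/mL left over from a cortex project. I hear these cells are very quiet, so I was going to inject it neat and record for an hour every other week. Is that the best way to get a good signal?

Best answer: I would order GCaMP6f instead. In mice, heavy viral expression of jGCaMP8s or GCaMP6s in granule cells can bring on generalized seizures, and with jGCaMP8s animals can die. GCaMP6f delivered the same way seldom does so. These cells gate excitation entering the hippocampus, so keeping them normal matters more than catching small events. The evidence is thin and comes from mice, so you will need to check your rats.

Run a dilution series for the whole three months, fibers included, and keep the weakest dose with a usable signal. That is essential if you stay with jGCaMP8s. Give pilot rats and GFP controls 24–48 hours of EEG, EMG and video weekly. As a starting screen, compute 19–23 Hz power in 5-second windows stepped by 2 seconds, then inspect anything 2–3 standard deviations above baseline.

Your occasional hour of recording could easily miss the problem. Seizures tend to peak at weeks 6–8 and then fade, and may start at weeks 2–4 with fibers. Report any affected rats and analyze them separately.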